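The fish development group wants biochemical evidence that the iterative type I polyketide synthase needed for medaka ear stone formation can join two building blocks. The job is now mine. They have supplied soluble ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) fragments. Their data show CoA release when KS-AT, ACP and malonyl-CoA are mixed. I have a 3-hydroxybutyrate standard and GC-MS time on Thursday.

CoA release could simply be hydrolysis, so I need to measure it without ACP too. Even real loading would leave my main worry intact: a carrier removed from its parent protein may give no product with a perfectly good KS.

I will order *E. coli* holo-ACP today. It evolved to work with separate partners, which may explain why it can succeed when redesigned linkers do not. I cannot assume that holds for a fish enzyme, but a parallel tube is cheap.

Once mass spectrometry confirms KS priming and loading of both carriers, I will test each at 100 µM holo protein with 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. After three hours at room temperature come alkaline release, acidification, extraction and silylation. No-KS and cerulenin tubes will go alongside.

Finding 3-hydroxybutyrate only with bacterial ACP would clear the KS and point to the fish carrier. Finding none would settle nothing. I would then test the KR on both acetoacetyl-ACPs and move to the whole synthase, in case the KS fragment is the trouble.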